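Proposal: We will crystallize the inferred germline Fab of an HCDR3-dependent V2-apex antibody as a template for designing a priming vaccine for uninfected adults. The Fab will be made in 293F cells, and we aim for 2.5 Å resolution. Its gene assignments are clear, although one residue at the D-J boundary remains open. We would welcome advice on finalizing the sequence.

Review: You will be tailoring a product to one model and then offering it to a whole population. Whatever is accidental in the model risks becoming a requirement of the product, so the model needs to be typical.

The accident here is how one B cell joined its gene segments. Alignment would at best recover that event, while keeping the mature residue might preserve a contact acquired during selection. Either could lead you to shape an immunogen around a side chain that few recipients have, and to overestimate its promise. Direct evidence is limited to one position in one antibody, so I can't say how large the error would be.

Please make the template represent precursors that are common among people. Obtain heavy-chain repertoires from several unexposed donors, as deep as possible, since long-HCDR3 precursors can be rarer than one in a million. Search from the D motif to the anchored end of HCDR3, with the spacing intact and a wildcard at your open position. Allow germline or mature alternatives at mutated D positions. After collapsing each donor's clonotypes to single counts, put the top residue in your Fab, accepting that it may match neither the mature antibody nor the D gene and may weaken binding.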